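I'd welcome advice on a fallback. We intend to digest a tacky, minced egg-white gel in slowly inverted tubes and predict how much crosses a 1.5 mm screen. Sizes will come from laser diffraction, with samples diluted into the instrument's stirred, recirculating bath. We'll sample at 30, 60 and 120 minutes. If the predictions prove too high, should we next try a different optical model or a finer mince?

Before either, ask what the instrument does to the sample on its way to the detector. Any method that dilutes and shears its input reports the size of whatever survives that treatment. Fragile assemblies disappear from the result, even if they are strong enough to matter elsewhere.

Your bath and pump could dismantle lumps that remain intact in the tubes and lodge on the screen. The reported sizes would be too small, and predicted passage too high. No optical model could restore those lumps, and finer fragments might simply stick together again.

There is a precedent in whey gels. Sticky mince set at pH 3 can be held back after gentle tumbling, probably in clumps, although equally fine pH 5 mince passes entirely. I can only suspect the same of egg white, so your next step should be to photograph undisturbed digesta.

Sacrifice an extra tube at each time, pour it gently into a broad dish, and take the picture straight away in the original fluid. Tilt the dish to identify fragments that travel together, and outline each group as one object. Calculate diameters as 2√(area/π), and find the share of area in objects above 1.5 mm. Then disperse and rephotograph that material. If clumping explains the shortfall, the intact images should track retention better than the dispersed ones.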